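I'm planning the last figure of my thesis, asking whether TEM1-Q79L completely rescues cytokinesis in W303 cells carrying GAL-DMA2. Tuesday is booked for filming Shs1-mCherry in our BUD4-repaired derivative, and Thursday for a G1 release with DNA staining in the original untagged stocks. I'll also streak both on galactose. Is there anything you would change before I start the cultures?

Put Tuesday's strain through Thursday's release. Your original stocks carry W303's bud4 truncation, with which TEM1-Q79L fully restores division by cytometry. With repaired BUD4 it does not, although septins clear and cells grow with both alleles. Your figure would therefore credit the filmed cells with a recovery they lack.

Confirm the alleles, include repaired wild-type and GAL-DMA2-only controls, and follow the return of the 1C peak. Plan the figure around partial rescue in repaired cells, showing septin clearance, growth and division separately.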